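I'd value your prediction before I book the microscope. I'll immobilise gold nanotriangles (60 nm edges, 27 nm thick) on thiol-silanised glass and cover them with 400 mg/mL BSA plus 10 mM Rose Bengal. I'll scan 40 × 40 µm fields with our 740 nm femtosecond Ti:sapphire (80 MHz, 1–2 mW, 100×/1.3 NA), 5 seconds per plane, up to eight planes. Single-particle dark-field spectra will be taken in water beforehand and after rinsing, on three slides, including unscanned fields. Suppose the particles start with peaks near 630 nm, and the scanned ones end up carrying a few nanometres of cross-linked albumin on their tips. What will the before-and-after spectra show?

I'd expect a modest red shift, roughly 5–15 nm, with the peak shape largely preserved. Albumin has a higher refractive index than water (about 1.45–1.5 as a hydrated deposit, against 1.33), and the plasmon field is concentrated at the tips, so even a few nanometres there count.

Could the pulses round the tips and shift the peak blue instead? Your fluence is roughly a few mJ/cm², which would worry me on resonance, but 740 nm lies well out on the absorption tail, so substantial reshaping seems unlikely.

Unscanned particles should move less, through adsorbed albumin alone. Compare each particle with itself, then subtract the mean unscanned shift to get the laser's contribution.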